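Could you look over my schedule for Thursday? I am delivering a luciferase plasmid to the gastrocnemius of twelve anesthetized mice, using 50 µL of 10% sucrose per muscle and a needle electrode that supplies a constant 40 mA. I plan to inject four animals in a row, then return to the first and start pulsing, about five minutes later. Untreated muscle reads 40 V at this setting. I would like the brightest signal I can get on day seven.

Change the order so that each mouse is pulsed the moment its injection ends. Sucrose helps by lowering conductance, which makes the stimulator apply more voltage to deliver the same current. About 40% of that drop disappears within a minute, and by the time you returned to your first mouse, none would remain. You would still get expression, but even a minute's wait can cost about half.

Your baseline conductance is 40 mA/40 V, or 1.0 mS. Before picking up the syringe, arm the stimulator with about 80 V available. Mount the electrodes on the injection needle if you can. Then inject, center them in the bolus and fire. Write down the delay and keep it the same for all twelve animals.

Divide delivered current by voltage for each muscle. Baseline conductance divided by this value approximates your field gain. If conductance has not fallen, assume no gain and look for slow handling, misplaced electrodes or leakage.

These timings rest on limited evidence, so if the rig is new, check conductance and light output in separate muscles pulsed at zero, one and five minutes.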